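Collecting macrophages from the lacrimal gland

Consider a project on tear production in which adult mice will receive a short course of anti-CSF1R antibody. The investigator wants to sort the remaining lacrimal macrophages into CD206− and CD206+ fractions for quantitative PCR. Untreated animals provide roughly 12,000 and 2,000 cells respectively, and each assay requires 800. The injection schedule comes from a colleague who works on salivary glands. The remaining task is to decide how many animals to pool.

The borrowed schedule deserves attention, because it comes with no measurement of what either lacrimal population will retain. Brief blockade can deplete subsets unequally even when both need CSF1R to develop. In the adult submandibular gland, CD11c+CD206− macrophages decline sharply, whereas CD206+ cells are relatively spared in some laboratories and markedly reduced in others. The reason is untested, and neither outcome can be assumed in another organ. A single figure for overall depletion is little help, since it chiefly describes the commonest cells.

First, establish each fraction's sorted yield in untreated animals of the intended age.

Second, assume provisionally that both will be heavily depleted. Retained fractions of 0.05 to 0.2 serve for budgeting, although they are not predictions.

Third, multiply each baseline by its retention and apply the following formula to each fraction.

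Mice per replicate = required cells × safety factor ÷ treated yield.

Round up and adopt the largest answer. At a retention of 0.1, the yields here are 1,200 and 200. With a safety factor of 1.5, they call for one mouse and six mice, so the budget is six.

Fourth, and most importantly, test the actual schedule in a few animals alongside isotype controls. Divide treated by control cells per gland for each fraction, and repeat the calculation. Hypothetical retentions of 0.05 for CD206− cells and 0.7 for CD206+ cells would give 600 and 1,400 cells. The pool would shrink to two mice, and the originally plentiful fraction would determine its size. Percentages cannot replace these counts, because a surviving population gains share without gaining cells.

Finally, examine sections stained for F4/80 and CD206. Cells that remain visible in tissue but are missing from the suspension point to poor extraction. Describe depletion as selective only when counts and sections agree, and remember when reading the PCR that even numerically preserved cells may have altered expression.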